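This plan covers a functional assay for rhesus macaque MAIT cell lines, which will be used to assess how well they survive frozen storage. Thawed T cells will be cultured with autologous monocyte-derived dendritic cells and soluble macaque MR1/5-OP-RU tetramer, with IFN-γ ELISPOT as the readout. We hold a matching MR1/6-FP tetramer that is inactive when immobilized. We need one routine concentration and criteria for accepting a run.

The main requirement is to qualify the negative control at each concentration in the complete coculture. Immobilized tetramer tests only direct recognition, while dendritic cells internalize the reagent and can re-present its cargo. With these cells, high concentrations of MR1/6-FP can stimulate, so a generous routine dose could overstate ligand-specific function. This behavior is documented for a single clone, and we will test whether it occurs in our macaque cultures.

1. Both tetramers will be diluted in parallel from 10 nM to 0.01 pM. Dendritic cells can support half-maximal responses below 1 pM, so doses borrowed from cell lines may be several hundredfold too high.

2. Background will come from dendritic cells and T cells without tetramer. The 6-FP counts will be graphed separately and inspected for an upturn at the highest doses.

3. The routine concentration must give a clear, submaximal 5-OP-RU signal with 6-FP at background. Every later run must include that matched control and show it at background.

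4. We will fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with slope h, and compare EC50 values by extra sum-of-squares F-test. A control that rises without leveling off will be described by the dose at which it departs from background.

5. Any upturn will prompt tests with coated reagent, without dendritic cells, and with anti-MR1 versus isotype antibody. Blocking will span the dilution series because saturation can conceal it.

6. If monomer is substituted, potency will be compared per ligand, counting four per tetramer on the assumption of full occupancy.

7. Before attributing the signal to 5-OP-RU transfer, we will require its loss with MR1-knockout presenting cells, rescue by wild-type MR1, and no rescue by a presentation-defective mutant. This would leave a 6-FP response unexplained. Trace agonists, increased surface MR1 and innate activation by contaminants would each need separate controls.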